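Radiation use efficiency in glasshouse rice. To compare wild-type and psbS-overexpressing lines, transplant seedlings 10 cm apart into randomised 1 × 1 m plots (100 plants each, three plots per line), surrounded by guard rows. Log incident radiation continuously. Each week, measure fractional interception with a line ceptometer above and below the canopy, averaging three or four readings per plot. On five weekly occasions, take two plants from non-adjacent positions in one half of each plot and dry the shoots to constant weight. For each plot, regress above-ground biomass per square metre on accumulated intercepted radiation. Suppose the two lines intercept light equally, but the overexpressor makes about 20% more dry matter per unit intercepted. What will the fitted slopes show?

Incoming light is reflected, caught by leaves or transmitted to the floor. The ceptometer measures the transmitted fraction, and the remainder, multiplied by logged radiation, accumulates on the horizontal axis. Reflection is counted as interception, but this is small for photosynthetically active light and should be similar in both lines. Guard rows limit unmeasured light entering from the sides.

Harvesting could disturb this accounting by opening gaps. Only eight of the 100 plants have gone before the final sampling, however, and they come from scattered positions in one half. Tillering neighbours soon cover gaps at 10 cm spacing. Even without regrowth, losing 8% of the leaf area from a canopy intercepting 90% of the light would lower interception by only about two percentage points, and readings in the intact half would largely avoid this. Neighbours may grow somewhat larger and inflate later biomass estimates, but both lines are thinned identically. Erasing a 20% difference would require a large bias specific to one line.

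The carbon fixed with that light is respired, sent to roots or retained in shoots. Only the shoots reach the balance, with drying removing differences in water content and dry mass per plant multiplied by 100 to give mass per square metre. Leaving roots behind lowers both slopes relative to whole-plant efficiency, but changes their ratio only if allocation differs. Roots are a minor share of established rice biomass, and nothing here suggests a substantial shift.

The fitted slopes should therefore be about 20% steeper for the overexpressor, with both lines covering much the same range of intercepted radiation. For illustration, a wild-type slope of 2.5 g per MJ would correspond to about 3.0 g per MJ. Two-plant samples will scatter the individual plot slopes, but the expected ratio of above-ground radiation use efficiencies is about 1.2.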